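Can something pass its own control and still spoil an experiment? A gut bacterium in mildly acidic broth can grow happily with strong phosphate buffer. Add an organic acid, though, and the buffer can greatly deepen the acid's inhibition, possibly by raising ionic strength. A tube with buffer alone never reveals this. What carries over to other fields is that an abundant background ingredient may be harmless in one combination and disruptive in the next.

Now come to the microscope.

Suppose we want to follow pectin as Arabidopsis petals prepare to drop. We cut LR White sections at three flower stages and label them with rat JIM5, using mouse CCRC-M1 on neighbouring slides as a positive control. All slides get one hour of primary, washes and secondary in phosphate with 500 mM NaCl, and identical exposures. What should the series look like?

Notice that one concentrated ingredient runs through everything, vouched for by a control that lacks the reagent we care about. Its side effects on that reagent can therefore pass unseen. Our salt corresponds to the broth's phosphate, and the CCRC slide to the reassuring buffer-only tube.

The bacteria can't tell us which antibodies will suffer. That comes from limited bench experience: LM and JIM antibodies can bind erratically at 500 mM NaCl, probably because salt weakens binding. So expect good CCRC labeling, with JIM5 possibly faint or uneven. You might mistake a dim stage for pectin breakdown.

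Wash the JIM5 slides in 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl, and dilute their secondary in it too. Leave CCRC at 500 mM. If you get faint rat labeling, run adjacent sections in both buffers, with known positive tissue and no-primary controls, before accusing the secondary or the flower.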